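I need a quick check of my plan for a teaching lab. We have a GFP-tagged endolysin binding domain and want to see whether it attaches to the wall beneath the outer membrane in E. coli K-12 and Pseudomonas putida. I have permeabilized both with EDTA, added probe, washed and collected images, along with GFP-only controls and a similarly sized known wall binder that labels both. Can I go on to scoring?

Yes, go ahead. EDTA causes trouble when you are asking which native surfaces a probe recognizes, because it can strip the layer carrying the ligand. Every species then needs an untreated comparison. Your target lies beneath the outer membrane, so opening that membrane is the right preparation, and your known binder shows that the wall is accessible.

Use phase contrast to exclude debris, and compare probe with GFP alone at matched exposure. Report each strain as showing binding or no detectable binding in permeabilized cells.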